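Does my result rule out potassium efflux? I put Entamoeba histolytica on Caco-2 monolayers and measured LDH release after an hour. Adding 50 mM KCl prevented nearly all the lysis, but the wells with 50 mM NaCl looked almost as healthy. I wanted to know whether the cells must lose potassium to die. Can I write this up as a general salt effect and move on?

Calling this a general salt effect could discard real potassium selectivity. NaCl can itself block most amoebic killing at 50 mM, and two salts near full protection look alike even when their potencies differ severalfold.

Titrate KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM added. Include potassium sulfate at half those molarities, and add everything just before the amoebae. Subtract salt-matched spontaneous release, set killing without added salt to 100%, and exclude doses that injure cells alone.

Fit killing = B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B the lower plateau, h the slope and IC50 the half-inhibitory concentration. Divide each control's IC50 by that of KCl. Ratios with confidence intervals above one, together with similar potency for both potassium salts, support selectivity.

The salts also reach the amoebae. Before claiming a host mechanism, silence the host channels, or pretreat the monolayer with blockers and wash, and confirm that potassium loss precedes lysis.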